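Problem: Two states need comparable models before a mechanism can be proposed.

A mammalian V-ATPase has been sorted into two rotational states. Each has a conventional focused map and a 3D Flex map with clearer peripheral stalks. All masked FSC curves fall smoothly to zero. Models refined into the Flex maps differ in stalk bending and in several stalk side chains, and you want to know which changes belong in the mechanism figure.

Check: Test each state separately, because one can be overfitted while another is sound. Calculate FSCs from unfiltered halves of the flexible and conventional maps, both unmasked and with a matching tight mask. Look out to Nyquist for an unmasked plateau or rebound that the conventional map lacks. If both have it, check for duplicated particles.

Reason: Sharing a deformation model may correlate the halves' background noise, which tight masking removes from view. The exact cause and its effect on protein density remain uncertain.

Remedy: For an affected state, note where the feature begins and reject detail from there onward. If the stalks are resolved at distinctly coarser resolution, filter the Flex map to that level and fit only those mobile parts, using distance restraints. Redo the full refinement against the conventional map with reference restraints, then check helix fit and model-map FSC. A state with a clean curve and improved density can keep its Flex refinement.

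Figure: If either state is affected, compare stalk bending and omit the stalk side-chain changes. Report both curves and each region's source map.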